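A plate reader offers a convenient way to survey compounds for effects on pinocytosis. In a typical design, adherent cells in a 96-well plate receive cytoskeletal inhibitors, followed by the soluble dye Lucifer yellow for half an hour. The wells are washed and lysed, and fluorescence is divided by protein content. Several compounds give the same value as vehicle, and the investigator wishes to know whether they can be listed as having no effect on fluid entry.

A lysate contains only the dye that stayed. Some cells expel over a third of internalized fluid within five minutes, and a compound that slows exit as well as entry, as Latrunculin A can, may appear inactive. Retest with individually timed pulses of about 1 minute, raising dye concentration if needed. Separately, preload untreated cells, wash, and measure retention in compound or vehicle, sampling densely for five minutes. Rates vary between cells, so keep pulses below 0.2/k, where k is the initial fractional loss per minute. Until then, report only unchanged net accumulation.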